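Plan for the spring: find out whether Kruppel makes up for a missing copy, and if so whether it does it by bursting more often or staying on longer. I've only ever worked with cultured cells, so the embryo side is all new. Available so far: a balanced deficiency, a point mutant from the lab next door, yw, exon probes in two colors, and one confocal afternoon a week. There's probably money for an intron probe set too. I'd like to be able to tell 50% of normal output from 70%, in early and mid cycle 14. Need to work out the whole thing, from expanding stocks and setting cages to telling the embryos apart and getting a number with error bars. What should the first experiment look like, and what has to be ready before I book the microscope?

Start with single-molecule FISH on deficiency heterozygotes and their two-copy siblings, asking only whether output exceeds 50%. Save the point mutant, which probably still makes RNA, and skip the intron probes, since Kr's intron is too short for a good set.

1. Expand stocks for two generations, about a month at 25°C. Cross the deficiency to yw and keep the non-balancer sons and virgin daughters.
2. Cage about 50 sons with 150 yw virgins, giving both genotypes from identical mothers. Direction matters because a deficiency removes other genes too, so carrier mothers may lay altered eggs that exaggerate compensation. To check this for Kr, also cage the daughters with yw males. Add a yw cage, and allow two days on yeasted apple juice plates.
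3. Collect for an hour and age for two. Dechorionate for two minutes in 50% bleach, fix for 20 minutes in 4% formaldehyde with heptane, devitellinize in methanol, and store at -20°C.
4. Hybridize both colors overnight at 37°C, and add DAPI. If the sets bind different sequences, colocalization estimates detection efficiency.
5. Genotype by transcription sites in the central stripe. Many nuclei show two in controls, and almost none should in heterozygotes. Count close doublets as one.
6. Stage by membrane invagination, using bins such as under 5 µm and 10 to 20 µm.
7. Image with a 63x oil objective and 0.3 µm steps, adding a lower-power stack for the bright sites. Measure mRNA per nucleus at the stripe center, dividing total intensity by single-molecule intensity where spots overlap.

Aim for 15 to 20 embryos per genotype per stage across three collections, roughly six to eight afternoons per cross. Bootstrap the ratio over embryos. With 20% variation, expect a 95% interval of about nine percentage points either way. Image the cross with deficiency fathers first and use it for your estimate, reporting both directions if they differ.

Before booking, have a test slide with a visible stripe and your counting software running. Use the first session to confirm single molecules and roughly equal genotype numbers.

If Kr compensates, compare the active fraction and brightness per allele. Both more frequent and longer bursts raise that fraction, so separating them convincingly will take live MS2 imaging. Request those stocks now.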